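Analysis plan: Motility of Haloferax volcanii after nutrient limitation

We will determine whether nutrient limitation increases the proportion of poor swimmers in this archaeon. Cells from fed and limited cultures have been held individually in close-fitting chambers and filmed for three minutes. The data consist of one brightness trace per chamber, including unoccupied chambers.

Each cell will be followed through time before it is classified. Confinement may make good swimmers pause, as it can in bacteria, inflating counts based on whole recordings. We will divide the standard deviation in sliding 5-second windows by that of an unoccupied chamber and inspect the traces for switching. If pooled values are bimodal, the crossing of two fitted, weighted Gaussians will define low motion. Only cells below it in over 90% of windows, a provisional cutoff, will count as persistently poor swimmers. Time spent in low motion will be compared separately between treatments.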